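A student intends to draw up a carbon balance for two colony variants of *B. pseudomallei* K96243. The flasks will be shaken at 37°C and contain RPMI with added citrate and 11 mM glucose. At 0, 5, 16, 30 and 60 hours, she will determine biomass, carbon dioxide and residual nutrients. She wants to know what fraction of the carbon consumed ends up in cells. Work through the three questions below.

**1. How should she calculate the sugar carbon consumed?**

She should quantify gluconate alongside glucose in both variants at every time. Each has six carbons, so net carbon consumed, in mmol per litre, is 6 × the decrease in their summed mM concentrations. Adding the carbon removed as citrate and amino acids gives the total against which her biomass must be plausible.

**2. Why would glucose alone give too large a figure?**

Depending on the variant, about 30–90% of the glucose supplied builds up outside the cells as gluconate. The likely cause is oxidation by a glucose dehydrogenase that has yet to be assigned, as none is annotated in K96243. Wherever the conversion occurs, carbon dissolved in the broth has not been consumed.

**3. Can any of her balances rest on glucose loss?**

Yes, those taken after gluconate has cleared can, and it clears by 30–60 hours. Earlier ones would understate the fraction going into cells. She should build the series on the two-compound total and enter any residual gluconate as unconsumed carbon.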